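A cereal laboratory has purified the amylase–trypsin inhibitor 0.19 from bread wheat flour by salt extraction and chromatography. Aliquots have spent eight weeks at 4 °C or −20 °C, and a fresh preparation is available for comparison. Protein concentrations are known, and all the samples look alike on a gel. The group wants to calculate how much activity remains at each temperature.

The usual approach is to measure α-amylase inhibition, and its flaw is that it assumes the fresh protein has that activity. Recombinant wheat inhibitors, including 0.19 made in Pichia and CM3 made in human cells, can inhibit neither amylase nor trypsin, leaving no baseline. For human-cell CM3, α-glucosidase is the better-supported target. This 0.19 came from flour, however, so it is native protein and the amylase assay is appropriate.

The calculation follows from how the signal arises. Amylase alone digests starch at a rate v₀, and inhibitor lowers that rate to v, giving fractional inhibition I = 1 − v/v₀. Suppose storage leaves a fraction f of the inhibitor working and the rest inert. A concentration c of stored protein then behaves like f × c of fresh protein. Both reach half inhibition at the same active concentration, so f × IC50(stored) = IC50(fresh).

1. Dilute human salivary α-amylase in phosphate buffer containing sodium chloride, at pH 6.9, until product formation is linear over the assay period.
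2. Prepare a dilution series of each sample in matched buffer, and preincubate it with enzyme at 37 °C for a fixed time, such as 30 minutes.
3. Add soluble starch, incubate for a fixed time, and then heat with dinitrosalicylic acid reagent. Cool and read at 540 nm.
4. Subtract no-enzyme blanks, and calculate I against enzyme incubated with buffer alone.
5. Confirm that inhibition by fresh protein rises with dose, and fit an IC50 for each sample.
6. Report percent activity remaining as 100 × IC50(fresh) / IC50(stored).

A sample that needs twice the concentration has therefore kept half its activity. If inhibition never reaches 50%, use 100 × I(stored) / I(fresh) at one dose where the response is roughly proportional to concentration.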